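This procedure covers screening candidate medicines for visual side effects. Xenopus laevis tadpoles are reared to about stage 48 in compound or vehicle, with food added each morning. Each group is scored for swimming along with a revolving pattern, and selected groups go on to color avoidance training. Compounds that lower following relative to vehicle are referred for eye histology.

1. Stop feeding all groups 24 hours before the pattern test, including that morning's ration. Well-fed tadpoles often hang motionless, which can make a harmless compound look damaging or leave vehicle scores too low for comparison.
2. Begin the fast in fresh medium at the assigned exposure, because these animals keep filtering any suspended food.
3. Try this schedule on a few dishes first, checking for swimming and good health. The interval reflects bench experience alone, and warmer animals may get hungry sooner.
4. Run three to five tadpoles per 15 cm dish, with the pattern turning at about 18 degrees per second to match their swimming speed.
5. Record directions at 15 minutes, reverse for 15 more, and average the following fractions to balance any turning preference.
6. Tally motionless animals before flagging a compound. Treating them as blind exaggerates harm, and omitting them leaves fewer observations.
7. Restore food immediately. A day or two of meals before training is reasonable, though untested. Feed just before and throughout training, since hunger impairs learning.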